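How much can a signal's position tell you? Certain lanthanide complexes absorb X-rays at almost the same energy as their oxidized forms, because their extra electron barely disturbs the atom's core. An intact sample therefore looks spoiled.

Or take a reverse transcriptase, which can jump between templates while copying. Landing on the intended template, or on another copy of the first, can give equally long products, so one gel band overstates the intended jump. Both measurements give different things the same address.

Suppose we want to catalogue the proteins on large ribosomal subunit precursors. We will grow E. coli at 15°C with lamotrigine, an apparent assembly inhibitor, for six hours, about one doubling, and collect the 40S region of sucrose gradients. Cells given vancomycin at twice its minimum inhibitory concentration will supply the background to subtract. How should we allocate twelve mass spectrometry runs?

Before counting replicates, notice that position alone defines our sample. Whatever travels at that speed gets collected, however often we repeat the experiment. Sedimentation is our absorption energy or band length, and we could catalogue damaged particles as precursors, or subtract real components along with the supposed blank.

Although vancomycin targets the cell wall, under these conditions it can produce its own 40S particle, possibly through lysis. So run pilot gradients at four minutes, 55 minutes and six hours, including vehicle and adding radioactive uridine with each treatment. Find an early particle whose label enters mature ribosomes after drug washout. Then spend your runs at that time point, on four cultures each for lamotrigine, vancomycin and vehicle, with vehicle as background, and look for assembly factors such as DeaD.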